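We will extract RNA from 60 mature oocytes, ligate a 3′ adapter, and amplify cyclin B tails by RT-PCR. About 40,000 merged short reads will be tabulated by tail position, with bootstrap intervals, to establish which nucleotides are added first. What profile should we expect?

Every observation here passes through one preparation. Resampling cannot reveal a distortion common to all observations, so the intervals will promise too much. Transcriptome assemblies offer a similar warning: the winner under one quality score can rank near the bottom under another.

Your fixed choice is the library method. For unknown reasons, ligation-PCR amplicons can show uridine rivaling adenosine at the first position when other methods find little. You might therefore infer a uridylation step that never occurs, and reanalysis could not exclude the bias.

1. Prepare independent, ribodepleted RNA-seq libraries from the same stage.
2. Collect a few dozen reads spanning the cyclin B UTR–tail junction, checking that boundary against the genome.
3. Compare the presence, frequency and position of non-A bases, reporting counts per method.
4. Interpret only the features that agree.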